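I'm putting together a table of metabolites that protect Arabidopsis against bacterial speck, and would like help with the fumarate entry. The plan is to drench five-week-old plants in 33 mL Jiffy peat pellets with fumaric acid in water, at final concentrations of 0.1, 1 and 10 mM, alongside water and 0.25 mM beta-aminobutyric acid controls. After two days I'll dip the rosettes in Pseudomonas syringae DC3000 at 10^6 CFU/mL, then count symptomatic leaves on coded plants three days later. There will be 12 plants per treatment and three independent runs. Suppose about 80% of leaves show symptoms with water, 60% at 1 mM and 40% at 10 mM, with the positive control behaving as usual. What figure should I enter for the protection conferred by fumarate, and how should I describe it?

Let's start with what each pellet receives. With roughly 30 mL of water in it, 10 mM means 0.3 mmol, or 35 mg, of fumaric acid, carrying 0.6 milliequivalents of acidity. That concentration is about 1.2 g/L against a solubility near 5 g/L, so we can reach it, provided we don't rely on a tenfold aqueous stock.

Could we simply be injuring the roots with acid? The solution alone would be near pH 2.5, but against it we have a few grams of limed peat, with roughly 1 to 3 milliequivalents of buffering. We might expect a temporary fall of up to about a pH unit at the top dose, and very little at 1 mM. Since 1 mM already protects, acidity is an unlikely explanation for the whole response. A pellet pH reading and a look at uninfected plants would check the top dose.

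Could the compound act directly on the bacteria? We apply it to the peat, and the bacteria arrive on the leaves two days later in a separate suspension. Meanwhile, soil microbes are consuming it, and whatever reaches the shoot joins a buffered leaf pool that is already millimolar. Direct toxicity is therefore unlikely, and consumption only means that we should quote the dose as applied.

So we can enter a 50% relative reduction in symptomatic leaves at 10 mM, calculated as (80 − 40)/80, or 40 percentage points. At 1 mM we have 25%, or 20 points. I would write: "Fumaric acid soil drench, two days before DC3000 dip inoculation, reduced the proportion of symptomatic leaves dose-dependently, from 80% to 60% at 1 mM and 40% at 10 mM, scored three days after inoculation." That describes protection against symptoms, leaving bacterial growth and the defence mechanism as separate questions.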